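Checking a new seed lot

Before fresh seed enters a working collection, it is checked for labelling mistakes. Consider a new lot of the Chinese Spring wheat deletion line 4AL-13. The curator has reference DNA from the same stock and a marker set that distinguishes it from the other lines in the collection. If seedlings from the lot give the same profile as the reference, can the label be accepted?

Compare the profiles directly, running seedlings and reference side by side, and accept a match. This line causes trouble when its bands are used to infer position: it retains sequence from near the tip of 4AL, so a marker can be called proximal only if lines broken more distally retain it too. An identity check makes no inference about position. The reference comes from the same stock, and a match holds wherever the markers sit. With matching profiles, the curator adds the lot to the collection as labelled.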